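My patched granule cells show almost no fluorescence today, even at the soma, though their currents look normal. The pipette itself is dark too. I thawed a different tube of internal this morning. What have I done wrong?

Most likely today's tube has no dye in it, perhaps because it came from a plain batch meant to have dye added after thawing. Normal currents suggest the rest of the internal is fine, and a dark pipette puts the problem in the solution or the optics rather than in cell loading.

Before using another cell, put a pipette of today's internal under the objective, then compare it with one containing a previously good aliquot or freshly diluted dye, at identical settings.

1. If only today's is dark, the dye is probably missing or too dilute. Check the label and batch notes, then add dye from stock or thaw a tube from the good batch. Typical concentrations are 20 to 50 µM for an Alexa dye and 100 to 200 µM for a calcium indicator. Use the salt form, keep the added volume to about 1 to 2% to preserve osmolarity, and filter before filling.

2. If both are dark, check the light path: source, shutter, filter cube, camera or eyepiece selector, and exposure or detector gain. A fluorescent slide or highlighter on paper makes a quick widefield test. On a two-photon rig, also check the wavelength and mode locking.

3. If you use a Fluo dye or Cal-520, the new tube could contain dye but more EGTA or BAPTA than usual. These indicators are very dim without calcium, so extra buffer can darken both pipette and cell. Add calcium in excess of the chelator to a spare drop. If it lights up, the dye is there and you should check which recipe you thawed.

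If you have no good aliquots or dye stock, today's internal should still serve for electrophysiology once you have confirmed the recipe. From now on, mark the caps of tubes containing dye and glance at the pipette under fluorescence before approaching a cell.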